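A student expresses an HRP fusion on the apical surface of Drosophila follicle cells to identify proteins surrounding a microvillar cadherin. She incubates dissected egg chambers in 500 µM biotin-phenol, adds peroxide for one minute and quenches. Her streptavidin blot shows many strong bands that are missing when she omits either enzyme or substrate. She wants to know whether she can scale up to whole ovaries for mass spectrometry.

**Why is the usual reliance on negative controls insufficient?**

Distant labelling also requires enzyme and substrate. Despite clean controls, her strongest signal may lie on basement membrane, micrometres from the cadherin.

**What should she do first?**

She should co-stain bait and biotin, image the full tissue depth, and lower substrate through 50, 20 and 10 µM, or shorten the reaction, until their peaks coincide.

**Can she reuse that condition for whole ovaries?**

She must titrate again, as for any new preparation or compartment. Whole ovaries may need several times more substrate.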